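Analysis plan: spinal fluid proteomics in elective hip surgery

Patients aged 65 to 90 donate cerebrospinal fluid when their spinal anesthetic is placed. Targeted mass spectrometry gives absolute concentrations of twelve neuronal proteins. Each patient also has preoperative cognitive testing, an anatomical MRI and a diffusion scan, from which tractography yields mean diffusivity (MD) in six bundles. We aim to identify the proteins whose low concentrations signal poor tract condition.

Ventricular size will be examined before any association is interpreted. Whatever instrument measures concentration, a larger fluid space may lower it. The same enlargement can raise bundle MD, because fluid with about four times the diffusivity of white matter enters bordering voxels. Anisotropy cutoffs and white matter volume covariates do not rule out the resulting negative slope.

1. We will segment the ventricles and intracranial space, regress the first volume on the second, and call the standardized residual V.
2. We will plot V against every protein and every bundle's MD.
3. For each protein and bundle, we will fit MD ~ protein + age + sex + batch, then add V in identical patients. One protein's stability will not vouch for another's.
4. We will tabulate both coefficients, their confidence intervals and the attenuation, 1 − (adjusted/unadjusted).
5. We will repeat this without cognitively impaired patients.

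Stable associations will be called independent of ventricular size, and substantially weakened ones inseparable from enlargement. Weakening will not be declared artifact, since the mechanism is unproven and adjustment can remove true neurodegeneration.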